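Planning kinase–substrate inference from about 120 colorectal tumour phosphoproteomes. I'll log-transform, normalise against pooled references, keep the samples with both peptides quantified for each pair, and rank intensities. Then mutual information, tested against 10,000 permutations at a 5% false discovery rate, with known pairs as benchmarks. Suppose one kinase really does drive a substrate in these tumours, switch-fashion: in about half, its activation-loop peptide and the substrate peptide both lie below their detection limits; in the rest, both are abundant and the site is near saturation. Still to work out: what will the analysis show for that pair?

The dependence in this pair lies in the contrast between two groups of tumours: roughly 60 with both peptides low and 60 with both high. If both states were represented, a perfect, evenly split switch would carry about one bit of mutual information and be readily detected.

However, the low state is recorded as missing, so requiring both peptides to be quantified removes that entire group. Ranking then spreads the remaining 60 or so tumours across the full scale. Because the site is near saturation in these, further kinase activity barely changes its phosphorylation, and the ranks mostly reflect substrate abundance and measurement noise. The permutations use the same filtered samples and cannot restore the lost contrast. Known pairs with graded, well-detected responses could still perform well, making the benchmark look reassuring.

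Some association might survive through shared variation in tumour purity, protein abundance or batch. It would have to be fairly strong to pass false discovery correction with 60 samples, and it would not represent the switch.

The pair will therefore most likely show mutual information near the permutation background and be called non-significant, a false negative. To recover it, retain non-detections as a tied lowest rank, or test detected versus undetected status in a two-by-two table across all 120 tumours. Peptides can also go missing together for technical reasons, so permute within batch or multiplex, account for each sample's detection depth, and ensure that a missing reference value is not mistaken for low tumour abundance.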